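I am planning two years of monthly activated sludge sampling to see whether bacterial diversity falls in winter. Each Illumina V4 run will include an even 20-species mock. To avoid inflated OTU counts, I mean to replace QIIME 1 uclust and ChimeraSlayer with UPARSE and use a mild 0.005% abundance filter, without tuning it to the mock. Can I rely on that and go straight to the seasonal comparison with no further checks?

Yes, you can rely on the switch to reduce mock inflation greatly, and it is your most valuable change. Where uclust leaves hundreds of false OTUs, UPARSE usually leaves a dozen or so at most. You are also right to avoid a severe filter, which can remove real members. However, 0.005% is a working starting value that has not been shown to beat a mock-tuned cutoff for accuracy. You need to try it on sludge.

1. Prepare replicate libraries from a few sludge samples, and spread them across your runs.

2. Process everything together in UPARSE. Remove OTUs seen only once or twice, then those below 0.005% of the combined reads. For ten million reads, that means a total below 500.

3. Find each mock species in the output. Equal input does not ensure plentiful reads, and Propionibacterium, if your mix includes it, can almost disappear with V4 primers.

4. Identify the extras. Those left by UPARSE often come from cross-contamination, including leakage between libraries, so see whether they match abundant sludge organisms. Check for chimeras as well, especially if the count is still several times too high.

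5. Hide the sampling dates and try values on both sides of your starting point, such as 0.001% and 0.01%, on the mock and replicates. Move downward if you lose a mock species, or a recurring sequence that is not a chimera, a contaminant or an error variant of something abundant. A value that mainly removes sporadic sequences remains a candidate.

6. Restore the dates and compare seasons at each value. A candidate is defensible if the conclusion stays the same. Repeat the comparison after rarefying to equal depth.

Go ahead with UPARSE, budget for the replicate libraries, and tighten the filter only if the sludge supports it as well as the mock.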